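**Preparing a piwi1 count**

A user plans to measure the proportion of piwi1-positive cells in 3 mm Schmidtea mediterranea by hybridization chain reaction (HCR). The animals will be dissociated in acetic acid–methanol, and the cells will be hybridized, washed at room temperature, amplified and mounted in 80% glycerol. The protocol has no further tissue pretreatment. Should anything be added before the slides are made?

In small, bleached whole mounts of this planarian, HCR labeling deep in the body is brighter and more uniform after treatment with the depigmentation solution DEEP-Clear S1. Here the animals are reduced to separate cells, so there is no deep tissue to reach or see through. Cells dissociated in acetic acid–methanol and washed at room temperature stain brightly without S1. The plan also already avoids the 37°C washes that weaken whole-mount signal and the Scale S4 mountant that extinguishes it. Add nothing, and stain and count the cells as planned.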